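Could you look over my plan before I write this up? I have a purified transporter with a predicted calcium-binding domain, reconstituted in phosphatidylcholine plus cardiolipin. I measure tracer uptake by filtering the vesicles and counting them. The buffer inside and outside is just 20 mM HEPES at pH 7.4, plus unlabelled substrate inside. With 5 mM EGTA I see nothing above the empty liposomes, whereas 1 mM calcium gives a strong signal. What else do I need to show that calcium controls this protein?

Your buffer has no salt or magnesium, yet your membranes contain cardiolipin. EGTA therefore removes the divalent counter-charges that those headgroups had. Uptake can vanish under these conditions and return with calcium, whether or not the protein senses it.

Remake the vesicles with 5 mM EGTA and about 3 mM ultrapure MgCl₂. Then compare 5 mM EGTA with and without about 6 mM CaCl₂, holding free Mg²⁺ near 1.5 mM in both. This is the change that matters most. The calcium tubes need less total magnesium, because their EGTA is already occupied. Readjust the pH, and include magnesium during gel filtration and washing.

Next, put a construct lacking the calcium-binding domain through both conditions. Similar stimulation would mean that the domain is not the cause. Add a folded mutant with alanines at the coordinating positions, and normalise initial rates to incorporated protein. Claim regulation only if the wild type alone responds.

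Membrane destabilisation is the likely explanation for this artefact, but it is an inference. A leakage assay would test it in your vesicles.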